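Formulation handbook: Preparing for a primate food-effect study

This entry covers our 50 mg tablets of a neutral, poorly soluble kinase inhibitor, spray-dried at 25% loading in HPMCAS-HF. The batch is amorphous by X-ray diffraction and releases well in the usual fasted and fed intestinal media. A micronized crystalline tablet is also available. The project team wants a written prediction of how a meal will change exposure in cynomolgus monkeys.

Test the tablets from pH 5.0 to 6.0 before predicting anything, and give the acidic results full weight. Standard fed medium is at pH 5.8, whereas the fed monkey intestine reportedly spans about 5–6. HPMCAS-HF can release well at 5.8 and hardly at all at 5.5.

1. Prepare FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, otherwise identical, so that differences can be assigned to pH. Run each in triplicate, with FaSSIF for the fasted comparison and the micronized tablet as the control.
2. Measure crystalline solubility, Cs, in every medium, and report dissolved concentration, C, as S = C/Cs. Load at least twice Cs, because an underloaded vessel cannot reveal a failure to supersaturate.
3. Run finished tablets for five hours at 75 rpm. A speed of 150 rpm can conceal gelling and slow disintegration.
4. Put additional tablets through gastric medium before intestinal medium. A fed stomach may hold them for five hours, and one hour can be enough to start crystallization.
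5. Examine residues by powder X-ray diffraction or microscopy. Amorphous drug may merely be delayed, but crystallized drug has lost its solubility advantage, so do not count on recovery farther down the gut.
6. Judge all four curves together. If S remains near or below 1 at pH 5.0–5.5 and the control is insensitive to pH, write, "Food may lower AUC and Cmax and make Tmax much later and more variable." Crystals strengthen this warning. Supersaturation throughout lowers the risk.
7. Confirm with a fed/fasted crossover of both tablets, sampling to 48 hours and including points between 8 and 24 hours to catch a late peak. A delay far beyond the control's implicates the formulation.

Report a risk without a percentage. The supporting evidence is limited to one fast-crystallizing drug, and the pH explanation has not been confirmed in the animal.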